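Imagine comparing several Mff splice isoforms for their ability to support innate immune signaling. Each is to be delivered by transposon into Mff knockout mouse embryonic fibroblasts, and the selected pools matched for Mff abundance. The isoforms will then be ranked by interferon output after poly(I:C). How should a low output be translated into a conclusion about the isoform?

Begin with what produces the signal. Output depends both on the presence of Mff and on its state. In these fibroblasts, stable wild-type Mff has been known to fail because of heavy phosphorylation at the AMPK site S146, as numbered in isoform 8. Transient wild-type Mff is only partly phosphorylated and rescues, as does stable S146A.

It follows that matching abundance does not match activity. Whether other isoforms or transposon delivery suffer this failure is an open question, so a weak pool could reflect either its isoform or how it was expressed.

Fission cannot separate these possibilities, because S146D drives fission without restoring cytokines, while S146A restores them without obvious fission. Nor can phosphorylation alone, because partly phosphorylated protein works and no dividing line is known. That leaves cytokine induction as the test, and the procedure follows.

1. Transfect every pool, empty-vector knockouts and wild-type cells with 1 µg/mL low-molecular-weight poly(I:C), keeping unstimulated wells of each.
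2. Harvest at 8 h, since the declining wild-type response can erase the contrast by 24 h.
3. Calculate induction as stimulated divided by unstimulated IFN-β mRNA, each normalized to a reference gene. Accept pools that lie clearly above the knockout, toward wild type.
4. Blot failed pools for phosphorylated and total Mff. Wild-type cells exposed for 2 h to 2 mM AICAR or 20 µM compound C provide high and low references, respectively.
5. Retest those isoforms transiently, without selection, making total DNA up to 1.25 µg per well with empty vector. If stable expression is essential, try alanine at the position equivalent to S146 and test again.

An isoform that rescues transiently can support signaling, whatever its selected pool does. Therefore, rank the stable pools if all pass. If any fails, compare the whole set transiently at similar expression before calling an isoform inactive.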